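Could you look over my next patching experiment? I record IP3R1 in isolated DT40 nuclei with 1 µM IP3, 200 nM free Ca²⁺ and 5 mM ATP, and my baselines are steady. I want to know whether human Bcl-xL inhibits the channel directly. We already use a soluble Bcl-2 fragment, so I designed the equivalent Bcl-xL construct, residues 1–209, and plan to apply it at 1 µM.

Make full-length Bcl-xL, residues 1–233, your main reagent, and keep the fragment only for comparison. Your construct lacks the C-terminal membrane anchor. Purified Bcl-2 can inhibit IP3R1 without its anchor, but Bcl-xL can lose the effect, so copying that design risks a false negative.

Use an N-terminal His6 tag and confirm the tail by intact mass. E. coli can clip it, and neither the tag nor an ordinary gel will warn you.

Next, titrate 8–500 nM protein against dye-loaded liposomes with 100 nM Bax and 20 nM cBid. Expect a good preparation to halve release at a few tens of nanomolar. Folding measurements cannot replace this test, because anchorless protein can be more stable yet inactive at these doses.

Then patch with 0.1, 0.3 and 1 µM full-length protein, alongside vehicle, your fragment and purified anchorless Bcl-2. Keep IP3 at 1 µM, since saturating it can hide inhibition. The channel evidence is thin, so let this comparison decide: if only the Bcl-xL fragment fails, your assay requires the anchor.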